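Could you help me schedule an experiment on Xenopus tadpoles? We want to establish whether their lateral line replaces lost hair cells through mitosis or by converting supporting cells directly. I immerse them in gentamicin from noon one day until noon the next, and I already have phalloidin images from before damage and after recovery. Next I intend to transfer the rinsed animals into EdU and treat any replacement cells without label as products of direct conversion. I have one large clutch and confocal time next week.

Start the EdU at the first noon, when the gentamicin goes in. Otherwise you could mistake cells born by mitosis for converted cells.

EdU marks only DNA made while it is available. Zebrafish neuromasts reach peak proliferation about 12 to 21 hours after acute injury. If tadpoles are similarly quick, many precursors will complete S phase before the second noon, and no amount of later labeling will recover that event. Your injured animals might show no more label than their growing siblings.

Here is how I would proceed.

1. Use part of the clutch to check EdU tolerance and timing. The zebrafish concentration is 500 µM. Compare labeling during treatment, during recovery and throughout, each with uninjured controls. This matters because the evidence for missed labeling is only qualitative, its cause is inferred, and frogs may respond more slowly.
2. For the main run, default to EdU plus your established gentamicin dose for 24 hours, with siblings in EdU alone. Extend the pulse if the pilot reveals substantial later DNA synthesis.
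3. At the second noon, wash out both compounds and fix a sample of each group. You need this count because surviving hair cells will also lack label.
4. Move the remainder to plain rearing medium for 48 hours, or longer if your images show that recovery requires it.
5. Fix, detect EdU, and stain nuclei and hair cell bodies. Score double-positive cells through stacks of the same neuromasts, taking one mean per tadpole.
6. Subtract each group's mean hair cell count at washout from its recovered counts to estimate regeneration independently of EdU.

More labeled hair cells in injured animals than in controls supports mitotic replacement. If hair cells come back without that excess, examine the continuously labeled animals before arguing for conversion, since a missed S phase would look just the same.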